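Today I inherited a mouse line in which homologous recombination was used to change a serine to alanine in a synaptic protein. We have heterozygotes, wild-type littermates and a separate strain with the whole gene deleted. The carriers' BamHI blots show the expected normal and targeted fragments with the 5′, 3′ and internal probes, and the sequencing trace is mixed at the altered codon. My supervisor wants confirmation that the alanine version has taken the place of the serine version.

My first instinct is to tick off the three probes, point to the mixed peak and say yes. But I would see all of that if targeting had duplicated a region reaching beyond the BamHI sites, leaving serine and alanine copies in tandem. The retained copy's band would lie exactly on top of the band from the untargeted chromosome. I know of no reliable frequency for this, so I need to check our own mice.

The essential job is to expose or count that possible copy. I will cross carriers to the deletion strain, confirm that its deletion covers my assayed region, and examine knock-in/null pups. Clean replacement leaves them with no normal band or serine codon. If those persist, they come from the targeted chromosome.

While the mice breed, I can run quantitative PCR on shared sequence beside the codon. Copy number is 2 × (target/reference in carrier) ÷ (target/reference in wild type). Two copies should go with equal allele bands and a normal band at half the wild-type strength after correcting for loading. A retained copy means three, a 2:1 normal-to-mutant ratio and a full-strength normal band. I won't try to judge this from Sanger peaks.

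Clean results finish the job. If either is abnormal, I will sequence the genome of a homozygote identified by dosage. This duplication would double the depth and leave about half the reads mutant. Depth boundaries and junction reads would give its extent and orientation.

Then I would establish which copy is mutant by pulsed-field Southern blotting, comparing predicted fragments from a rare site unique to the engineered copy.

Lastly, I would examine knock-in/null brain by cDNA sequencing and targeted mass spectrometry with labelled serine and alanine peptides, since RNA proportions need not match protein proportions. I would also list any other duplicated genes, including those within introns.

For now, I can tell my supervisor only that the mutation is present and the blots fit correct targeting.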